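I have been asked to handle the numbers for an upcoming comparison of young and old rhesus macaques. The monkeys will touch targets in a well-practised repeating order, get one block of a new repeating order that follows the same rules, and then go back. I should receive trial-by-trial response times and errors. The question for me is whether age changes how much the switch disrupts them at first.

In young adult humans, anticipatory gaze can start adjusting within two or three repetitions, at both switch and return. I can't assume that pace in monkeys, but if one age group recovers sooner, block averages will hide more of its initial cost.

I'll compute the usual whole-block contrast and also plot median correct response time by repetition. If either block starts meaningfully slower, I'll try scoring its first two repetitions against the last training block's first two. That score is noisy and unvalidated, so I'll give both and say whether the age conclusion depends on the choice.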